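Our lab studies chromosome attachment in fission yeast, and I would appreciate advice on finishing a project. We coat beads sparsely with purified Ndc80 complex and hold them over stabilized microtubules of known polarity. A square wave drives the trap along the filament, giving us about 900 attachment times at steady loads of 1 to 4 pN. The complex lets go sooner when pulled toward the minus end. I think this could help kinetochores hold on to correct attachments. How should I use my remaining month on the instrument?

Spend it testing whether the difference survives slow loading. Each edge of a square wave can deliver force at thousands of piconewtons per second, and a bond that survives that jolt may behave differently afterward. Lifetimes at identical steady loads can then differ by direction even when gently loaded bonds show no preference. Another month of square waves would only measure the same ambiguous difference more precisely.

Start with the same protein batch and bead chemistry. Leave the trap stationary and drive the stage back and forth at constant speed, setting stiffness times speed to 5–6 pN/s. For a weak binder, try 0.025 pN/nm and 225 nm/s. Score only attachments that begin unloaded, and discard those that form before the bead has returned to the trap center.

For each event, note the force at release and the slope of force over the last 200 ms. Use those slopes to build r(F), the real loading rate. Linkage stretch, and any sliding of Ndc80 along the lattice, will put it below the nominal value.

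Treating the directions separately, estimate the probability density of rupture forces, p(F), and the fraction of events reaching each force, S(F). The off-rate is k(F) = r(F)p(F)/S(F). Bootstrap its confidence bands, and apply a Kolmogorov–Smirnov test to the two sets of rupture forces.

Run a known asymmetric binder, such as the complete dynein motor domain without nucleotide, so that a symmetric result would be meaningful. Also compare your lowest-force rates with unloaded fluorescence dwell times, bearing in mind that the trap's upward pull may hasten release.

Finally, plot both protocols together for each direction. If they match, use both datasets. If they diverge, describe the asymmetry as protocol dependent and try progressively slower square-wave edges. The precedent is limited to one dynein fragment, with no proven mechanism or safe edge speed, so Ndc80 may well pass.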